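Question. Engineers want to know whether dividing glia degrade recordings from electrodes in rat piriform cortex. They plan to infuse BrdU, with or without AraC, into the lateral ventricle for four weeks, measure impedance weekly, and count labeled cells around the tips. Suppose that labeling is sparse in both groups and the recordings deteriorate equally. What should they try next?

Model answer. Both readouts depend on solutes crossing a long span of tissue. If uptake and washout deplete them along the way, the far end can seem inactive and unresponsive simply for lack of exposure.

These electrodes sit far laterally, so the engineers risk exonerating glial division without ever having blocked it.

In rats, ventricular BrdU and AraC act mostly on periventricular progenitors and appear to miss lateral sites such as the medial amygdala, probably owing to clearance. For injured cortex this remains a suspicion. They should repeat a small AraC-versus-vehicle comparison with BrdU given only intraperitoneally, daily in both groups, and count at the tips and in a periventricular region. Plentiful labeling at control tips would implicate the original route. If AraC lowers only the periventricular count, they should try local infusion, confirming knockdown at the tips before interpreting the recordings.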